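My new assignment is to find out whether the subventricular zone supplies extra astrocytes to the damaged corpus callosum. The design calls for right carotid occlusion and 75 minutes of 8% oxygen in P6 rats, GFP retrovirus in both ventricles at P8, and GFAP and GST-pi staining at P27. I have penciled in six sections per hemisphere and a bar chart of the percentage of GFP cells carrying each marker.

That chart cannot answer the question alone, because on this schedule the injured side ends up with fewer GFP cells. Most likely the insult leaves fewer dividing progenitors for the virus to infect, though infected cells could also die or the virus could have trouble reaching them.

I should run a few pups first, with hypoxia-only shams to check that the left side is a fair reference. Dividing right counts by left counts gives R, which I want at P10, when the gap is already visible, and at P27. Were the final value one half, I would try twelve injured-side sections against six, following the 1/R rule, and express counts per anatomically matched section.

The astrocyte count ratio is then R × (right astrocyte fraction / left astrocyte fraction), all taken from the callosum at P27. I can expect the share to rise about two and a half times, which only breaks even at an R near 0.4. I will plot counts next to percentages and claim extra labeled astrocytes only if that product exceeds one.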